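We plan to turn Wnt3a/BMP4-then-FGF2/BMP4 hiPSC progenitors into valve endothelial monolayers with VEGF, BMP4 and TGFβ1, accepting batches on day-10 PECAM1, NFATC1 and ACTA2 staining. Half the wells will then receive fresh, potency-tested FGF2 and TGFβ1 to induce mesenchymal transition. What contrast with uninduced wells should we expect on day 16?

Inactive inducer is the usual fear, but your potency testing covers that. I'm more concerned that a snapshot is vouching for a later state, since markers can look right while a subsequent requirement fails. In arrested malaria parasites, separate DNA spots can suggest completed division, although several may share one nucleus.

Your clean day-10 cells can similarly disappoint, becoming mesenchymal without induction, probably owing to BMP4 and TGFβ1 during specification. The contrast could then be misleadingly small, though the onset of drift varies among labs.

Specify from day 4 in E6 with 100 ng/mL VEGF alone, and leave controls in it until day 16. Then expect roughly 15% ACTA2-positive cells in controls and about half after induction. Those figures rest on one line, so check that your uninduced day-16 cells retain PECAM1 and nuclear NFATC1.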